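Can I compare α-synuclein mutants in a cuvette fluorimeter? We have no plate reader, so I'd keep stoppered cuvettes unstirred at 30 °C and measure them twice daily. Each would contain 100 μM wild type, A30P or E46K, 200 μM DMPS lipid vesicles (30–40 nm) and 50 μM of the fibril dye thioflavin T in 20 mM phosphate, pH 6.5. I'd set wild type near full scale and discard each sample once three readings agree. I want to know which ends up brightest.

Change the stopping rule first. In unshaken plates of this mixture, E46K pauses on false plateaus. It sits below wild type at 100 h, yet gives some 50 times the wild-type signal or more at 400 h, while A30P remains below wild type. Cuvettes might shift the timing, but if E46K pauses there too, three matching readings would have you discard your brightest sample.

1. Prepare each protein in triplicate, with and without lipid. Add 0.01% sodium azide, seal tightly and mark the liquid levels. Treat E46K as your positive control for a late rise.

2. Turn the sensitivity down. With wild type near full scale, a surge would saturate the detector and look like another plateau. Start by trying a setting that puts the wild-type plateau under 1% of the range, then keep it fixed.

3. Measure for 400 h, moving the cuvettes gently. An automatic changer can read every 20 minutes, but by hand, duration matters more than frequency. In plates, stopping at 200 h loses about nine-tenths of the E46K signal.

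4. Compare the order at about 40, 100, 200 and 400 h. Describe anything still climbing as unfinished.

5. After a late rise, check that the volume is unchanged, the protein is intact and fibrils are present. If so, confirm with a separate protein preparation. If not, fix the fault and start again.

6. If you want yields, measure the remaining soluble protein, because brightness alone does not give fibril mass. If you want structures, take a starting circular dichroism spectrum, then spectra and electron micrographs at 200, 400 and 600 h.

If nothing rises late, your control has failed, so troubleshoot and repeat. If only E46K does, stop future wild-type and A30P runs at their plateaus, and carry E46K past its last transition.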